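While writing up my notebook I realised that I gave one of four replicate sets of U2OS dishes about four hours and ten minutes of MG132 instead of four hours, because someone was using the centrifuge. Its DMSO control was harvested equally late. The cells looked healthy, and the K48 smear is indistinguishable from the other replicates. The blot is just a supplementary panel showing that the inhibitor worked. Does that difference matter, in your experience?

No, it doesn't matter, and I'd keep the replicate. Ten minutes adds about 4% to a four-hour treatment, by which time K48 conjugates have long since accumulated, and a western is very unlikely to resolve the difference. Your DMSO control was harvested at the same time, and the panel only needs to show that the inhibitor worked, which it does.

Record the actual time in your notebook. "4 h" is fine for the legend and methods, and there's nothing to repeat.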